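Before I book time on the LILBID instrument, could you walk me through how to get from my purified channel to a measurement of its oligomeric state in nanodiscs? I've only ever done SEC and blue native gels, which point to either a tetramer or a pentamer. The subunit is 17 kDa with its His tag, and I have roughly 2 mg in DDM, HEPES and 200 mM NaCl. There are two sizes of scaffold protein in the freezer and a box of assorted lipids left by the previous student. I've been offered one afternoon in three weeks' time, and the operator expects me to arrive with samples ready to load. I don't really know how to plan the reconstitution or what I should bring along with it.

I'd use the smaller scaffold, which tends to retain less lipid, with DMPC, provided its mass avoids multiples of 17 kDa.

1. This week, trial 200 µg portions at 40, 60 and 80 cholate-solubilised lipids per scaffold (for MSP1D1). Use ten scaffolds per channel to discourage double occupancy.
2. Incubate for an hour at 25 °C, then overnight with Bio-Beads.
3. Next week, scale up whichever gives the cleanest SEC peak. If you have DMPG, make a parallel batch, as it can leave fewer adducts and narrower peaks. Check that both agree, since headgroups can change oligomeric state. Nickel removes empty discs only if you cleave the scaffold's tag first.
4. The day before, desalt twice into 100 mM ammonium acetate, pH 7, since sodium broadens peaks. Aim for 20 µL at 20 µM discs, unfrozen.

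Bring empty discs, spare buffer and desalted channel in DDM as a fallback. Start at low laser energy, looking for 68 versus 85 kDa plus attached lipid and scaffold, then increase it to count subunits.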